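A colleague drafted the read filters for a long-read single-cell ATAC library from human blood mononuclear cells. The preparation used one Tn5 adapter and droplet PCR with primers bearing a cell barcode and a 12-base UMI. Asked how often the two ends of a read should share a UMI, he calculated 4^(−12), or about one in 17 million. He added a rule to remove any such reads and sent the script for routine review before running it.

The rule should come out, because it could discard about half the usable data. His calculation assumes that the ends acquire their tags independently. Here, the two adapters on a strand are complementary. They probably pair briefly, allowing an untagged 3′ end to extend across the strand's own 5′ barcode and UMI without duplicating the insert. He should expect most dual-barcode reads, around 80%, to match.

The revised script should work as follows.

1. Extract both tags and reverse-complement one. Reconcile the cell barcodes against each other, and set aside irreconcilable pairs as possible chimeras.
2. Plot the edit distance between the two UMIs. There should be a tall peak at zero with an error shoulder, plus a low, broad peak around 7–8.
3. Shuffle UMIs among reads within each cell, and place a cutoff between the peaks where few shuffled pairs pass. Requiring identity is too strict. With per-base error e and length L, true copies agree perfectly with probability about (1−e)^(2L), which is 62% for 12 bases at 2% error.
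4. Keep matched, unmatched and single-barcode reads. Let the UMIs correct each other only in matched reads, since an unmatched pair reflects two primers.
5. Deduplicate on cell barcode and insertion coordinates. Repeated priming may put several UMIs on one original fragment, so count UMIs within duplicate groups before trusting them as molecule labels.

He should then confirm that matching greatly exceeds the shuffled background and that the unmatched peak resembles that background. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate product and really is an artifact. Scarce matches should first prompt a check of tag orientation and extraction.

The mechanism is inferred from read structure, and the expected share rests on mammalian cells on one platform, so he should report his own fraction.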